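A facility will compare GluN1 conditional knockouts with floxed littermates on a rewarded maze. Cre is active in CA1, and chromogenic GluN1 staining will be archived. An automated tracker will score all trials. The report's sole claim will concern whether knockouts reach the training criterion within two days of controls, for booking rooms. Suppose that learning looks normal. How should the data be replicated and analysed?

Model answer: Observer bias is the obvious concern, but automated scoring deals with it.

The design also resembles those in which a distant outcome conceals a molecular defect because partial activity is enough. A severely weakened bacterial kinase, for example, can still control its reporter fully. Similarly, normal learning and nearly normal staining can coexist with absent NMDA currents in about half of CA1 neurons.

That may well be true of these mice, but it misleads only when performance is used to infer receptor function. This report concerns training time, which is measured directly and stays the same however many receptors prove to be missing.

Proceed with the ordinary behavioural design. Treat each mouse as a replicate, balance litters and sexes, and choose group sizes from the expected variation and the two-day margin. Report preserved performance if the confidence interval for the difference lies within that margin.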